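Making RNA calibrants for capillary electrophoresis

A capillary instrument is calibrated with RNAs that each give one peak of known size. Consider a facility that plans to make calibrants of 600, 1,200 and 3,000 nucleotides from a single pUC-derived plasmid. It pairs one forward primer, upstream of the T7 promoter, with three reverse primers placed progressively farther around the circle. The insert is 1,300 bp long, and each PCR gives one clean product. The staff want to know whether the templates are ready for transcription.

Place every reverse primer so that the template ends before the replication origin. Find this limit by following the map from the transcription start to the origin's near edge. A pUC-type origin can halt about half of passing T7 polymerases despite lacking an annotated terminator. Because the signal lies in the sequence, even a perfectly clean amplicon carries it.

Suppose the origin begins at 1,700 bp. The two smaller calibrants are unaffected, but the largest is liable to give an extra, shorter peak. Either enlarge the insert by at least 1,300 bp and reposition the reverse primer, or amplify 3,000 bp from an origin-free source using a promoter-bearing forward primer. Verify that each template carries just one T7 promoter.

Before calibration, examine a small DNase-treated reaction on a denaturing gel, as substitute DNA can also interrupt transcription. The origin's exact stop remains uncertain, and other conditions or the opposite orientation need their own test. Where the template cannot be changed, gel-purify the longest product and budget for a reduced yield.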